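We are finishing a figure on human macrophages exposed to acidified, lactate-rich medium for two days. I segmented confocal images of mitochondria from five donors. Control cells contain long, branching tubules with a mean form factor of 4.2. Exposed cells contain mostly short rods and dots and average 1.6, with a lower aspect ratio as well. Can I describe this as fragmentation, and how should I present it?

Yes, you can. Form factor, calculated as perimeter²/(4π × area), becomes misleading when control mitochondria are round dots scoring near 1. Budding during fission can then raise it, and an independent size measurement is needed to establish the direction of change. Your controls are branching tubules scoring 4.2, so the ordinary interpretation holds: breaking them into rods and dots lowers the score. Plot the paired means for each donor, show representative images beside them, and report that the network became more fragmented in the acidified medium.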